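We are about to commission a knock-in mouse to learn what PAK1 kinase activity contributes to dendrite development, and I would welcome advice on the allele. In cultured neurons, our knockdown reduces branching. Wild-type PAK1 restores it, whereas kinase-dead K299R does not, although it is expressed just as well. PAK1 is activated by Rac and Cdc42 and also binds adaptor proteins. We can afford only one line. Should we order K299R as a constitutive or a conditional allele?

A well-expressed dead mutant can fail because its conformation or binding has changed, and your mouse would inherit that ambiguity. Before ordering either allele, test other routes to inactivity in neurons. Include a single GTPase-contact substitution that preserves autoinhibition, and a kinase-domain deletion retaining the adaptor sites. Match expression and measure activity, since regulatory mutations can also activate PAK1. If any verified inactive variant restores branching, catalysis is probably dispensable and a K299R mouse could mislead you. If none does, the mouse is better justified, although the requirement remains unproven.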